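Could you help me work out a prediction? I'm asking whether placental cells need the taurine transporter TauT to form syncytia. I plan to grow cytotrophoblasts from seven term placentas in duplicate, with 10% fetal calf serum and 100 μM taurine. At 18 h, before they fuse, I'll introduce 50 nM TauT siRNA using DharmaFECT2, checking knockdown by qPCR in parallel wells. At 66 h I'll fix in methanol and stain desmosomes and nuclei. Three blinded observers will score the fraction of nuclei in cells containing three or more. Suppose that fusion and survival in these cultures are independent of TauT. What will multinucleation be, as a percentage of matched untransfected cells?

Multinucleation should be about 100% of the matched untransfected value, with individual placentas scattering on either side.

Term cytotrophoblasts barely divide in culture. In serum they aggregate and fuse spontaneously, largely over the second and third days, so by 66 h both sets of wells should contain plenty of syncytia. If fusion and survival are independent of TauT, knockdown can lower its mRNA and reduce taurine uptake while leaving the fraction of nuclei in those syncytia unchanged.

The one thing that gives me pause is that only the knockdown wells receive lipid and siRNA, so the comparison includes any effect of transfection itself. To move the result appreciably, the treatment would have to impair differentiation or preferentially remove either single cells or syncytia. That can happen with excess lipid or an unlucky siRNA sequence, but 50 nM is an ordinary dose, and at a tolerated amount of DharmaFECT2 there is no particular reason to expect it. Your score is also a fraction of the nuclei present, so a little general cell loss will barely affect it, provided the cells remain in contact. I wouldn't build a reduction into the prediction, although I would include non-targeting siRNA wells, since you would want them before attributing any real decrease to TauT.

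Absolute fusion will vary between placentas, and matching takes care of that. For illustration, a preparation with 60% of its nuclei in syncytia when untransfected should also give roughly 60% after knockdown. Average the observers and duplicates within each placenta and analyse the seven pairs. You should see reduced TauT mRNA alongside a mean multinucleation ratio close to 100%.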